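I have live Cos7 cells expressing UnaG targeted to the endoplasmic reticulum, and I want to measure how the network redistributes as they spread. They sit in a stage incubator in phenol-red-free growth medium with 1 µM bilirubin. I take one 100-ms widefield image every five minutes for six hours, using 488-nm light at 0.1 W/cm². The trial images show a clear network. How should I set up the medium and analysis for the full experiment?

Each pixel in these images sums light from many UnaG molecules holding bilirubin. Occasionally a bound bilirubin is photo-oxidized, and that protein stays dark until it binds a fresh one.

This loss matters in single-molecule localization, where continuous light at around 300 W/cm² cuts events short in aerated medium and can stop movement within cells. That work calls for glucose oxidase and catalase alongside bilirubin.

Your intensity is 0.1 W/cm². In air, the off-rate is roughly 0.10 × intensity, or 0.01 per second, so each exposure darkens about 0.1% of the molecules. Rebinding easily replaces them between frames. Keep your ordinary oxygenated medium, since scavenging would impose six hours of oxygen deprivation for no useful gain.

Hold temperature, carbon dioxide and exposure constant, and shutter the light between images. Subtract background, outline each cell and its network, and plot the fraction of cell area occupied by the network over time. As a routine check, confirm that cells in a field imaged only at the start and end spread similarly.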